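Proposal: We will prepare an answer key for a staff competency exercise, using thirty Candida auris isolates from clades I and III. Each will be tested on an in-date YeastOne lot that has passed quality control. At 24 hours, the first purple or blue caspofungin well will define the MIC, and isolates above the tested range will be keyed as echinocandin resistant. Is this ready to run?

Review: Degraded drug would be the obvious concern, but the lot is in date and has passed its controls.

My reservation is that the key infers growth from a sign of chemical activity. The two can part company whenever a treatment restrains cells without shutting down their metabolism. In this exercise, inhibited yeast can still turn the dye pink, and some FKS1 wild types, notably in clade I, do so across the whole caspofungin row. True mutants can look the same. The key could therefore label susceptible isolates resistant and penalise a trainee who classified them correctly.

Please revise it before starting. Keep your endpoint for rows that change colour, ignoring any pink wells above it. For entirely pink rows, use a magnifying mirror to find the lowest concentration with about 50% less growth than the drug-free well, and note that endpoint in the key. This reading is subjective and off-label, so validate it on sequenced isolates first. Also read anidulafungin and micafungin by colour. If either exceeds 0.25 mg/L, suspect an FKS1 mutation and obtain the sequence before assigning the answer.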